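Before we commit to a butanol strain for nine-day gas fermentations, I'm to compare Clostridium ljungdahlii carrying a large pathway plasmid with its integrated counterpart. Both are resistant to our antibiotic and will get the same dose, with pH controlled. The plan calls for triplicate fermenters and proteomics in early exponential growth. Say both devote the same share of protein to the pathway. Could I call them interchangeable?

People will ask about unequal antibiotic exposure, but both strains get the same dose. My own difficulty is with stretching "equal now" into "equal throughout". Two curves can pass through one point on their way in opposite directions, and a single sample gives me no slope.

My point would fall at the very start of nine days. In this system the integrated pathway can gain ground by stationary phase while the plasmid's share drops, selection notwithstanding, leaving about a twofold difference. That rests on little data, and I can't name a mechanism. Even so, calling them interchangeable could credit the plasmid strain with staying power it lacks, and cost us much of our butanol.

All I could conclude is that they start alike. What distinguishes them may come later, so I'll shift the harvest to early stationary phase. A pilot will tell me where each strain levels off, and I'll take 15–50 mL per fermenter there, with gas flowing and before density declines. I'll compare summed pathway enzymes in those samples, and check the ranking against final titers before recommending either strain.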